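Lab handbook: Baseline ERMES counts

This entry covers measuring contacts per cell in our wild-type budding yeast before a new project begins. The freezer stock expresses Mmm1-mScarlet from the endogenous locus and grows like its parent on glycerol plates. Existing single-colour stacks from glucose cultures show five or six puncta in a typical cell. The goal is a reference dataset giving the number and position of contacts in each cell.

1. Switch to endogenous, C-terminally tagged Mdm12 or Mdm34. Despite normal growth and counts, Mmm1 tagged this way forms foci away from mitochondria, without detectable partners, in approximately a quarter of cells.
2. Image a mitochondrial matrix marker too, and accept puncta touching it in individual slices, because ERMES lies on the organelle's surface.
3. If keeping Mmm1, check every punctum likewise, ideally with another subunit. Record the fractions of puncta excluded and cells affected, since strains may differ.
4. Label the old data "Mmm1 foci", because one colour cannot establish contact.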